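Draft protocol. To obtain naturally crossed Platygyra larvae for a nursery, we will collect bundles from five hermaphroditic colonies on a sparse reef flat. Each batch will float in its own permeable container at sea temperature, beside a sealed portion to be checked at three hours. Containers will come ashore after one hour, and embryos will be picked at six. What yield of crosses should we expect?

Comments. Overheating on the reef is the usual fear, but the containers stay at sea temperature.

The draft equates everything harvested with one product. A slower process can enlarge such a harvest unnoticed, much as a late current in Nav1.9 sodium channels, probably from reopening, gets mistaken for the brief early one being sought.

Here the latecomer is selfing, which on limited evidence can be negligible at three hours yet exceed a tenth by six. Expect anything from zero crosses up to the embryo count, and a risk of stocking inbred larvae. A small yield may be all selfed despite negative controls, and only genotypes can tell.

1. Score both portions at three and six hours. Two-cell embryos at six suggest selfing ashore.
2. Isolate embryos as they appear, by four cells, and rear for 36 hours.
3. Genotype sampled larvae and adults, including mothers as candidate fathers.
4. Multiply each batch's yield by its outcrossed fraction.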